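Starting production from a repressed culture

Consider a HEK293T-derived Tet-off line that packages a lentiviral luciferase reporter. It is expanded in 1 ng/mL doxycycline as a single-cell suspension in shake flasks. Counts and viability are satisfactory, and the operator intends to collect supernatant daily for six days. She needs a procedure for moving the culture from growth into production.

Wash the cells in doxycycline-free medium, as is customary. Pellet them at about 200 × g for five minutes, remove the supernatant, and resuspend gently in warm, drug-free medium. Spin once more, resuspend at the line's normal production density, and return the flask to the shaker.

There is a setting in which washing is best omitted. When 293T producers grow attached to plastic, a week of collections depends on a fragile layer staying in place. Rinsing tends to give a smaller, less consistent total, probably by loosening that layer, and at about 1 ng/mL ordinary medium exchanges dilute the drug sufficiently.

This culture, however, grows in suspension. It has no attachment to lose, and centrifugation recovers the cells at every exchange. The concern about a disturbed layer therefore gives no reason to alter the routine.

Count the cells after washing to confirm recovery and viability. At each collection, record the volume and infectious titer, and add their products to obtain the yield of the run.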